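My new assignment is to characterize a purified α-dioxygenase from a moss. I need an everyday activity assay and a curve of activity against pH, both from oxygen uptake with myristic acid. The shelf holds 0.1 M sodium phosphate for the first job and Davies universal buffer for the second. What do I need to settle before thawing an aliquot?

Two buffers at the same pH can give very different enzyme rates. Purified CalDOX and LepDOX, cyanobacterial relatives of my enzyme, are much slower in 0.1 M phosphate than in acetate or Tris, and Davies buffer collapses their pH 6–9 plateau to weak activity at pH 7. Normalizing would not rescue a curve like that.

Whether my moss enzyme shares this behaviour isn't established, so I will first compare initial rates in our phosphate and 0.1 M Tris–HCl, both at pH 7, with everything else identical. A clearly lower phosphate rate will tell me that buffer choice affects my assay.

For the curve, I need 0.1 M solutions of sodium acetate (pH 4–6), Tris–HCl (pH 7–9) and glycine–NaOH (pH 9–10). I will hold reactions at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100, measure their actual pH, and give each buffer its own line without averaging the overlap. My everyday default will be Tris–HCl at pH 7, so that is the first bottle to make.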